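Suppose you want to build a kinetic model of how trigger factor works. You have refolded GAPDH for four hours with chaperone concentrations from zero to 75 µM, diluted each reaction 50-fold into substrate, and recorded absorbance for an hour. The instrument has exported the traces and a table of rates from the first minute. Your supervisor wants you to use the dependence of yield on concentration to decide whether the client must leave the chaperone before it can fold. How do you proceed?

Notice that up to 1.5 µM chaperone ends up in the cuvette, and that GAPDH works as a tetramer. With a submicromolar dissociation constant, that is enough to keep recapturing most unassembled subunits. They may be almost native already, but you see no activity until they find partners, which can take ten minutes or longer.

Now imagine fitting the exported table. More chaperone means a longer wait and a smaller early rate, so your model could conclude that binding blocks folding when it merely postpones assembly.

Go back to the full traces. Compute a running slope, find where each trace holds its greatest slope, and fit a line there. Subtract the blank slope, divide by the blank-corrected maximum for an equal amount of native enzyme, and multiply by 100. Any trace still steepening at the end needs a longer run.

Those are the yields to model. A decline may survive at large excess, and we cannot assume the lag explains it. Before choosing a mechanism, test the bound protein's structure by tryptophan fluorescence or protease resistance.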